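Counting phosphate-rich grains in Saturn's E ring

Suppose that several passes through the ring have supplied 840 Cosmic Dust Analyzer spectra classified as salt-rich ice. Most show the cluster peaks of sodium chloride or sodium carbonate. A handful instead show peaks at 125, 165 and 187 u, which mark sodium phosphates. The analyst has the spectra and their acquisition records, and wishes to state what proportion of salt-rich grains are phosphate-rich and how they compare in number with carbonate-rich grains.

Compare the subtypes among impact-triggered spectra only, once you have confirmed that phosphate detections depend on trigger mode. When the impact charge fails to start a recording, an abundant ion can start it, but that ion and all lighter ones go unrecorded. Salty grains usually lose Na⁺ (23 u), a line that helps define their class. Cluster peaks still identify the chloride and carbonate types, whereas the phosphate type apparently falls outside the class. Dividing by 840 therefore counts other grains from both modes against phosphate grains from just one. Requiring good coverage of the phosphate peaks cannot help, because the loss is at low mass.

First, assign each spectrum a mode from its acquisition record or from the presence of the early lines, and tabulate the subtypes by mode.

Second, compute the impact-triggered fraction f of the class. The probability that all k phosphate spectra would fall in this mode by accident is f^k. Use the binomial tail when most, but not all, do.

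Third, if the association is strong, calculate p = k/N, taking both the phosphate count k and the salt-rich count N from impact-triggered spectra. The standard error is √[p(1−p)/N], although a handful of detections calls for an exact binomial interval. Roughly a third of salt-rich spectra are impact-triggered, so expect p to be nearly triple the unrestricted value, and determine the actual factor from your data.

Fourth, form the carbonate-to-phosphate ratio from a fresh count of impact-triggered carbonate spectra. Scaling the raw ratio by f is only approximate.

Finally, quote the unrestricted proportion as a cautious low estimate and say whether your conclusions hold at that value.

This reasoning has sparse support and no direct test. It overcorrects if phosphate grains are especially likely to trigger on impact. To examine it, remove everything up to and including Na⁺ from complete spectra and classify them again. Then look for the phosphate pattern among ion-triggered spectra assigned to other classes.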